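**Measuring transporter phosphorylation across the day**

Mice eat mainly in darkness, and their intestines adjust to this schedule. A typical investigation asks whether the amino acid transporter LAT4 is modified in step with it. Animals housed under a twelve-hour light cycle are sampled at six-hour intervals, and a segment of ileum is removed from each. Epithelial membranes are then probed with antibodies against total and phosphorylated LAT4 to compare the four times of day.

Success depends chiefly on how the epithelium is harvested. Scraping is fast, but it can degrade LAT4 enough to spoil an entire cohort, probably by rupturing cells in the presence of mucus and digestive enzymes. Thorough washing followed by detachment of intact villi gives usable protein in which daily phosphorylation changes are still evident.

All isolation steps are performed at 0–4°C, using PBS free of calcium and magnesium. Protease and phosphatase inhibitors are included at collection, at lysis, and preferably during chelation.

The segment is slit lengthwise and gently cleaned with a coverslip angled at 45°, so that the mucosa stays in place. Pieces of 1–2 cm are placed in 20 mL PBS and washed three times in that volume, with 10 seconds of vigorous shaking each time. They are rotated slowly for 30 minutes in PBS with 2 mM EDTA, and the liquid is discarded.

Five gentle inversions in 20 mL PBS yield a first fraction, and 15 vigorous inversions in fresh PBS yield a second. Both are inspected, and agitation is adjusted if villi are scarce. Villi are pelleted for five minutes at 1,500 rpm (about 400 × g, depending on the rotor), resuspended, and spun for three minutes at 1,000 rpm. Single cells and debris are discarded with the supernatant.

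The pellet receives two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. After clearing for 15 minutes at 2,000 × g, the supernatant is centrifuged for one hour at about 100,000 × g. Membranes are taken up in 30 µL of the same buffer, snap-frozen, and kept at −80°C.

For blotting, 15 µg is incubated in reducing Laemmli buffer for 20 minutes at room temperature. Relative phosphorylation equals (phospho-LAT4/actin)/(total LAT4/actin).

Neither scraping losses nor phosphorylation drift during isolation have been quantified. A pilot should check for intact LAT4 and fragments, ideally alongside knockout tissue. Staining is an unreliable fallback, as the established phospho-S297 antibody fails on cryosections. Questions about crypts require a different preparation.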